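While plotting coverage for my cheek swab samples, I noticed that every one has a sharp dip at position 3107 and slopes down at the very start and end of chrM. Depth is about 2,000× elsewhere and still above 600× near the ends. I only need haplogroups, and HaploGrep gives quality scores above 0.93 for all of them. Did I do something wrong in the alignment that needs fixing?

No, both features are expected, and your alignment doesn't need fixing.

- Position 3107 in the revised Cambridge Reference Sequence is an N, a placeholder that preserves the historical numbering after a sequencing error was corrected. Real mtDNA has no base there, so coverage dips.
- The ends slope because mtDNA is circular but the reference is linear, so reads spanning the join get clipped or split.

A depth of 600× is far more than haplogrouping needs, and scores above 0.93 indicate good matches, so go ahead and use your assignments. Just ignore any deletion called at 3107. Realigning to a shifted reference would only be worthwhile if you later wanted low-level heteroplasmy near the ends.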